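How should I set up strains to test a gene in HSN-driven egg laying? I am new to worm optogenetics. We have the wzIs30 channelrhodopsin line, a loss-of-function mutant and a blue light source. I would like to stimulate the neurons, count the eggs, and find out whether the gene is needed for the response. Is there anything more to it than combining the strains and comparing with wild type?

The usual route is to make both strains homozygous for wzIs30 and trust that any side effects cancel. The flaw is that two copies derail HSN development in some worms, and your mutation might increase that tendency. You could then see fewer eggs because the neurons were built badly and conclude that they signal badly.

Test animals with a single copy instead. They normally have well-formed HSNs and respond well to light. Writing m for your mutation and Tg for wzIs30, proceed as follows.

1. Build and genotype m/m; Tg/Tg, m/m without Tg, +/+; Tg/Tg, and +/+ without Tg. Keep lite-1(ce314) in all four to remove light avoidance, along with lin-15(n765ts), which Tg rescues.
2. Cross m/m; Tg/Tg males to the m/m hermaphrodites without Tg. Cross the two wild-type stocks in the same direction.
3. Choose late L4 daughters that show YFP. The direction matters because the mothers' self progeny are dark, leaving you with m/m; Tg/+ and +/+; Tg/+.
4. Give them all-trans retinal for 24 hours, and hold some without it as controls.
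5. Illuminate roughly 20 per group for 60 seconds each. Note the eggs laid, the delay to the first egg and the proportion of nonresponders.
6. Use the YFP to look at HSN cell bodies, processes and synapses at the vulva in all genotypes, rescued animals included. Abnormal mutant neurons mean that a low count is not evidence of a signaling defect alone.

Do not maintain the heterozygotes as a stock, because they will self and produce homozygotes again. Redo the crosses each time.

If your gene might encode a co-transmitter, put tph-1 and tph-1; m through the same procedure, since redundancy with serotonin can hide its role.

The damage has been described only qualitatively, and other insertions may be harmless. You can check any line by comparing neuron shape and unstimulated egg retention with one copy and with two.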